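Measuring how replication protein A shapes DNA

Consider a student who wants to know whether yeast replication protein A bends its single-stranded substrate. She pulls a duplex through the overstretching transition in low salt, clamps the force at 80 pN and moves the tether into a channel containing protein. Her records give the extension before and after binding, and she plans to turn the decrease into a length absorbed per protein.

That conversion overlooks the peeled strand, which usually remains attached. If protein couples it to the taut strand, each carries only 40 pN, and the tether contracts without any bending.

She should first calculate the extension per nucleotide, x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S), using parameters fitted to bare single strands in her buffer. With typical values of L = 0.565 nm/nt, p = 0.72 nm, S = 800 pN and kT = 4.11 pN·nm, x(80) − x(40) is about 0.05 nm/nt. This can dwarf real compaction. A decrease of that size suggests coupling without proving it, and a smaller one leaves partial coupling possible.

She then needs a true single strand, which she can obtain by overstretching a construct nicked twice on one strand so that the intervening segment leaves. Once its bare curve fits the model, she repeats the measurement with force and buffer unchanged. Shortening lost at comparable protein occupancy required the complement. Her conclusions about bending should rest on this substrate, measured at lower forces too, where compaction meets less resistance.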